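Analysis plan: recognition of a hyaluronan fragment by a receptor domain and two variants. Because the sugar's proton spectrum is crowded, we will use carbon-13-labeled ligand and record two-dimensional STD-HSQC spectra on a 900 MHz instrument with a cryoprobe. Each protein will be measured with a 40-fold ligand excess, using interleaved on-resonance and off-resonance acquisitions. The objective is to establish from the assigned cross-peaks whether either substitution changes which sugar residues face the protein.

Line shapes will be assessed before any STD is quantified. Exchange can erase the cross-peaks of a binding residue, and HSQC transfer delays further weaken rapidly relaxing signals. A map normalized to the remaining peaks would falsely relocate the epitope.

We will record a free-ligand HSQC with matched buffer, field and temperature, and compare every assigned width and height with each protein's off-resonance spectrum. Unfiltered one-dimensional spectra will also be inspected. Peaks that are broad without protein will be listed as undetermined.

Datasets free of marked selective broadening will be quantified as (I_off − I_on)/I_off, normalized to the strongest cross-peak, and compared numerically.

Where a protein severely broadens or removes particular peaks, no percentage map will be produced. Those positions will be reported as probably involved, with STD unmeasurable, and interpreted jointly with positions showing clear STD. "No contact detected" will require a sharp peak lacking STD.

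Since exchange is an inference, we will test whether added ligand restores affected peaks. Uniform broadening will prompt checks of shimming, viscosity and aggregation.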